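Seeing one virus strain grow poorly in airway cultures, you might hastily call it less fit. After all, the infectious doses were equal. But another stock of that same strain can grow well. The first probably carries defective particles, which hinder growth and go uncounted when the dose is measured.

Matching the stated dose, you see, doesn't match whatever comes along with it.

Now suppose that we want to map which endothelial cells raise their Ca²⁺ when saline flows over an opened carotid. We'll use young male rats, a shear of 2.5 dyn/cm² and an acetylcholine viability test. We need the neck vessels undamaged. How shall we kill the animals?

Pentobarbital spares the neck. But milligrams per kilogram, like infectious units, describe only part of a preparation, and we could blame the artery just as we blamed the strain.

Here is what you couldn't guess. At 200 mg/kg, Pentoject virtually silences the flow response, while Euthatal preserves it, perhaps because their excipients differ. Washing doesn't help, and the cells still pass the acetylcholine test. Our map would be blank, and we'd believe it.

The virologist can't do without a stock, but we can do without the injection. Use rising CO₂ at the approved rate, then femoral exsanguination. If you must use a barbiturate, compare that very product with CO₂ in a few rats, and judge it on flow alone.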